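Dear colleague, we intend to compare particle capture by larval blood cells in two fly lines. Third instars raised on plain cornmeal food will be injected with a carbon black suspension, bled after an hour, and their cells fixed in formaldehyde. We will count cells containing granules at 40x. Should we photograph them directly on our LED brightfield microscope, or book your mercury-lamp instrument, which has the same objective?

Counting granules by their colour raises the question of whether they are visible in the state in which you mount them. A deposit that light can alter may be missed until it has been illuminated. Silver inclusions in fixed fly nephrocytes are like this: they can stay yellowish until about 10 seconds of mercury-lamp light through a DAPI filter browns them, so every sample needs that exposure.

That problem requires a light-sensitive deposit, however, and yours is carbon. It is black from the outset, and our lamp would add nothing to its contrast.

Use your own microscope and photograph the cells as they are. Set the illumination and camera on a control slide, keep them fixed for both lines, and focus through each cell before scoring it.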